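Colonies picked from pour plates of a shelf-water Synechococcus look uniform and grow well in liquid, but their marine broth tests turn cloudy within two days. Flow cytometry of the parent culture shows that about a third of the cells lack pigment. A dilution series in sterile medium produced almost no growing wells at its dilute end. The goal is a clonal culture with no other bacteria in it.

Grow the cells in fully dried spots on a 0.2 µm filter, over agarose containing live helper bacteria. Contaminants probably reach your present colonies by swimming through the soft gel, while highly diluted cells lose bacterial support that antioxidants only partly replace. The filter keeps that support available, and drying stops the swimming.

1. **Reduce the load.** Passage repeatedly in exponential phase, aiming for under 10% heterotrophs. Do not plate above 50%.
2. **Prepare helpers.** Bring Alteromonas or Henriciella to mid-exponential phase in marine broth.
3. **Make the base.** Dissolve 0.3% low-melting-point agarose by boiling in sterile seawater. Add Pro99 nutrients, fresh sodium sulfite (1 mM final) and sodium bicarbonate (6 mM final) at 45°C, then 100,000 helpers/mL at 35°C. Let 15–20 mL portions set for ten minutes or longer.
4. **Spot sparsely.** Prepare 125, 250 and 500 Synechococcus cells/mL. Position a 47 mm polyethersulfone filter at the last moment, since early placement slows drying, and give it twelve 10 µL spots.
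5. **Dry completely.** Allow 30–60 minutes under laminar flow. Do not shorten this step, because contaminants move and multiply in any remaining liquid.
6. **Incubate.** Keep sealed dishes upright at the usual light and temperature. Avoid warmth from below, which causes condensation. Run separate undiluted spots and pour plates as controls. Expect dense growth within two weeks and single colonies in four to six.
7. **Check recovery.** The weakest dilution should average 1.25 colonies per spot, with about 29% of spots blank. A large shortfall leaves single-cell origin unconfirmed.
8. **Screen widely.** Pick many separate colonies from the sparsest spots into 200 µL of medium each. Add 20 µL to 180 µL of marine broth and reject any that cloud within three days. Examine the remainder for SYBR-positive cells without chlorophyll, and repeat after scale-up. Replate those still contaminated.

If growth appears only in the controls, switch helpers. Not every strain responds, and the gain over pour plating has not been measured, so screen colonies from your control plates too.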